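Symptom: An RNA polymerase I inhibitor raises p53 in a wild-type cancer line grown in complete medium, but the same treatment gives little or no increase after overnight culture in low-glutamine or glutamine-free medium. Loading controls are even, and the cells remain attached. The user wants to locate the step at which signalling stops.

Likely cause: The dose may no longer deplete pre-rRNA. This can happen with 1 µM CX-5461 during glutamine deprivation, for unknown reasons. Cells continue making uL5 and uL18, so a flat p53 band should not be blamed on lost translation.

Remedy: Titrate in the deprived medium itself. After 16 hours with or without 4 mM glutamine, apply vehicle, 1 µM, an intermediate dose and 10 µM for eight hours. Assay p53 and pre-rRNA, the latter by RT-qPCR of the 5′ external transcribed spacer. Compare each sample with vehicle in the same medium.

- If both change, adopt the lowest dose that achieves this.
- If neither changes, suspect that the dose is still ineffective.
- If only pre-rRNA falls, look downstream, using an MDM2 inhibitor to confirm that p53 can accumulate.

Cautions: Rescue near 10 µM rests on limited evidence from cultured colorectal cells, so other lines, drugs and dialysed serum need their own titration. CX-5461 also targets topoisomerase II, so check any restored response with γH2AX staining and uL5/uL18 knockdown.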